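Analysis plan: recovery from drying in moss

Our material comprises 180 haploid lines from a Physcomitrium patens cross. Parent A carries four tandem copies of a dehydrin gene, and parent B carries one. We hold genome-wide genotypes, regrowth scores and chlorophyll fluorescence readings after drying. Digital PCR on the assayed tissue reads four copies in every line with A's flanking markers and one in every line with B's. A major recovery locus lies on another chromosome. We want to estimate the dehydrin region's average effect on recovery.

Every line has the copy count of the parent that supplied its flanking markers, so a standard linkage analysis is appropriate. Markers can hide a dosage effect when repeats are gained or lost within a cross, and measured counts must then be tested directly within each major-locus genotype. Here, the offspring classes differ by three copies, just as the parents do. The markers retain the entire dosage contrast.

We will proceed as follows.

1. We will check the genotypes for missing calls, duplicate lines and distorted segregation, then build the genetic map and calculate genotype probabilities along it.

2. We will average replicates for each line, accounting for assay batch. Regrowth and fluorescence will be analyzed separately because they reflect different aspects of recovery.

3. We will scan each trait by interval mapping, using 1,000 permutations to set a 5% genome-wide threshold. We will then scan again with the major locus as a covariate.

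4. At the dehydrin region, we will fit recovery = a + b × haplotype + c × major-locus genotype, coding the A haplotype as 1 and the B haplotype as 0. We will inspect the residuals and check that all four genotype combinations are well represented.

5. We will report b and its 95% confidence interval as the average effect of inheriting the four-copy region. Ordinary power calculations apply, with no allowance for copy loss.

Before fitting, we will specify the smallest change in recovery that would matter biologically. An interval excluding changes that large will support little average effect, while a wide interval covering both zero and that value will be reported as inconclusive. Any detected effect will be assigned to the region as a whole, since the extra copies and nearby variants are inherited together in these lines.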